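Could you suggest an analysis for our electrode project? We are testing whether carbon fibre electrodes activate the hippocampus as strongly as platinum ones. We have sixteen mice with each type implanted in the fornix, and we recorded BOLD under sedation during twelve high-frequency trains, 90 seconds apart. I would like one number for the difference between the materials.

Averaging all mice per material is customary, but may mix two states. In about half of rats, the first hippocampal response is prolonged, probably by afterdischarges, and late responses are larger too, so dropping train one fails.

Blind to material, classify each session's first response as brief or prolonged. Find where later responses plateau, average those per mouse, and compare materials within class. Also report class counts and the pooled difference, since material could affect afterdischarge probability. The evidence comes from small rat groups, so split only if your recovery times form two clusters.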